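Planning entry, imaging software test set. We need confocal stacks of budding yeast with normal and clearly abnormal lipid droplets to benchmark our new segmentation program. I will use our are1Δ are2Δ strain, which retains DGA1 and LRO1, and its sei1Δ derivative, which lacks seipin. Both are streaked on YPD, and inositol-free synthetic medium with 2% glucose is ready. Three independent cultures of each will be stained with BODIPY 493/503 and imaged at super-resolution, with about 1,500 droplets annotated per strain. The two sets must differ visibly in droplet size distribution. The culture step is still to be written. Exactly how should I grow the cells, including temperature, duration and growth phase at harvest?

The weak point in this benchmark would be a mutant that differs genetically but looks much like its parent. Seipin loss can produce either clusters of small droplets or a few supersized ones, and the balance depends on culture conditions. Clusters can merge under the microscope and make the annotations arguable. Low inositol favors supersized droplets, so the prepared medium is the right one. Inositol carried over from YPD would work against it, but an inositol-free preculture followed by a large dilution removes that concern.

The missing sterol acyltransferases deserve a look, because these cells make essentially no steryl esters. However, Dga1 and Lro1 still supply triacylglycerol, which is sufficient to build droplets and to drive their enlargement without seipin. BODIPY stains those droplets well. There is no reason to change strains or add oleate, which would swell the control droplets and could narrow the contrast.

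Growth phase matters more. Rapidly dividing cells store relatively little triacylglycerol, and this background has no steryl esters to compensate, so an early exponential harvest could give sparse, small droplets in both strains. Storage rises as glucose runs out, making a day-old culture a better choice. Several days of starvation would bring in vacuolar droplet consumption and dead, brightly stained cells.

Some laboratory backgrounds grow poorly without inositol, particularly when hot, but neither stated genotype blocks inositol synthesis, and 30°C avoids the added stress. The sampling is also adequate, since 1,500 droplets across three cultures should readily reveal a tail of very large ones.

Grow three separate colonies per strain overnight in the inositol-free medium at 30°C. Dilute each to an OD600 of 0.1 in the same fresh medium, filling flasks to one fifth of their volume, and shake at 220 rpm and 30°C for 24 hours. Harvest in early stationary phase, after the diauxic shift, then stain and image promptly. I am fairly confident the size distributions will differ visibly.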